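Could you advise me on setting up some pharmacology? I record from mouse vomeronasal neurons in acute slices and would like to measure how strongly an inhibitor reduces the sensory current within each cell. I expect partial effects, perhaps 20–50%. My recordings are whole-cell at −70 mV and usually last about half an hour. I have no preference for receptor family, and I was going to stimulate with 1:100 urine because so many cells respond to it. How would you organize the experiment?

Change the stimulus to 10 nM 17β-estradiol 3,17-disulfate, known as E1050. Urine recruits many neurons, but expect only 2–4 pA from each under your conditions. Your smallest effect would be less than a picoampere, about the size of the noise, and a more negative holding potential helps only modestly. An E1050 responder can supply around 500 pA, which turns the same effect into about 100 pA. I would proceed as follows.

1. Make the working solution on the day from a DMSO stock, and put equal vehicle in all solutions. You do not need the 100–200 µM often used for imaging.
2. Search the apical layer for steroid-sensitive V1R neurons. Set aside generous screening time, since responders may be roughly a tenth of cells or less than a hundredth. Calcium imaging may shorten the search.
3. Stay at −70 mV and begin with focal 5 s applications, adjusting the duration if necessary. The current should peak after 5–6 s and decay with a time constant of 2–2.5 s.
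4. Verify that responses are large and stable in your preparation before committing to a series. The 500 pA expectation has only narrow support, from genetically modified mice and partly with a CsCl internal.
5. Stimulate repeatedly in vehicle to determine the necessary rest between pulses, the rundown and the coefficient of variation (CV).
6. Use enough pulses per condition, n, to bring the approximate standard error, CV × √(2/n), under 0.07. For a CV of 0.08, three will do. Check that control, drug and wash fit within your half hour.
7. Add the inhibitor and compute 1 − I(drug)/I(control) for that neuron alone, because cells differ by hundreds of picoamperes. Then confirm that washing restores the response.

The inhibitor could act at the receptor, TRPC2 or downstream channels, so call any IC50 apparent. If you later need basal V2R neurons, this stimulus will not serve.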